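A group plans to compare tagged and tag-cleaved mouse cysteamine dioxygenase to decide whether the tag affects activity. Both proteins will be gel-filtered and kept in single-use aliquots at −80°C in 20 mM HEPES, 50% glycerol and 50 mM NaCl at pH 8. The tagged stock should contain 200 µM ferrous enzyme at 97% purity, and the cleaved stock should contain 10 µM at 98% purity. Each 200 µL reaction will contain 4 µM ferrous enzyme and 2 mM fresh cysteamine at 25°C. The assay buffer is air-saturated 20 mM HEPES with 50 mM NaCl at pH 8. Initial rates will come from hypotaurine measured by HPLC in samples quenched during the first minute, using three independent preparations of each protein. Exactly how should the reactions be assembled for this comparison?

Adding each stock directly would require 200 × 4 ÷ 200 = 4 µL of tagged enzyme but 200 × 4 ÷ 10 = 80 µL of cleaved enzyme. Final glycerol would be 50% × 4 ÷ 200 = 1% versus 50% × 80 ÷ 200 = 20%, so a solvent effect could pass for a tag effect.

Other differences matter little. HEPES, salt and pH already match, both proteins are thawed once, and dosing by ferrous enzyme makes the small purity difference unimportant.

Glycerol, however, changes viscosity, oxygen solubility and protein flexibility. Adding 76 µL of storage buffer to the tagged reaction would equalize it, but both enzymes would then be tested in 20% glycerol, which could mask a tag effect by stabilizing the protein or changing the rate-limiting step. Removing it avoids that ambiguity, and the cleaved stock is concentrated enough to tolerate spin desalting. The cost is possible loss of protein or ferrous iron, which can be measured.

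Both proteins should therefore be exchanged identically into cold assay buffer just before use, with spin columns loaded lightly enough to handle the viscous stocks. Ferrous enzyme should then be remeasured and each preparation adjusted to 5 µM in air-saturated assay buffer.

For each reaction, 160 µL of enzyme is equilibrated in air at 25°C, and 40 µL of fresh 10 mM cysteamine in the same buffer, at pH 8 and 25°C, is added to start it. This gives 5 × 160 ÷ 200 = 4 µM enzyme and 10 × 40 ÷ 200 = 2 mM substrate. Samples are quenched during the first minute as planned.

Whether the tag matters cannot be predicted, but a consistent difference across the three preparations could then be attributed to it with good confidence.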